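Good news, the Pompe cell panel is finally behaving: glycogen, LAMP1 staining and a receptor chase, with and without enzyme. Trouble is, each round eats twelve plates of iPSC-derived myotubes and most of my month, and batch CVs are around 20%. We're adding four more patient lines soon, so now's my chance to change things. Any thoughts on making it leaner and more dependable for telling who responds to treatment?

I'd make glycogen your routine readout, since it measures most directly what the enzyme corrects. Drop the chase and reserve LAMP1 for confirmation, unless existing data show that either changes who you call a responder.

- Move to 96-well plates, with untreated wells and four enzyme doses in triplicate, normalising glycogen to protein.
- Bank large lots of myogenic progenitors and run three independent differentiations per line.
- Include a healthy control and a known responder every round, and report the percentage of excess glycogen cleared within each batch.
- Standardise feeding and try overnight glucose withdrawal to reduce cytoplasmic glycogen.
- Save lysate for GAA activity, so you can check poor responders for poor uptake.

Try the smaller format on two existing lines before adding the new four.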